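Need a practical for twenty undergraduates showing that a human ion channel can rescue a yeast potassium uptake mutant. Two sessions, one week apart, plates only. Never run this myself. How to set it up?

I'd use human Kir2.1 on a constitutive URA3 plasmid in a trk1Δ trk2Δ strain, with students spotting in session one and scoring in session two. Request a yeast-validated construct and its host from a lab that has published the rescue. Prepare four strains yourself: the mutant carrying Kir2.1, a nonconducting pore mutant or empty vector, and the wild-type parent carrying empty vector. Maintain them with 100 mM KCl.

Make uracil dropout plates from potassium-free yeast nitrogen base and purified agar, at about pH 6. A month ahead, pilot 1, 3, 7 and 15 mM KCl and choose the level that best separates channel from vector. If you substitute hERG, which is poorly suited to uptake, expect to need about 5 to 10 mM, just below where vector cells start growing. Its rescue may not hold in every setup, so confirm it on your plates, starting at room temperature. Each pair needs two plates at your chosen level and two with 100 mM KCl, so pour fifty, including spares.

On the day, wash overnight cultures twice in sterile water, since potassium carryover blurs the result, and adjust to OD600 0.5. Students make four tenfold dilutions and spot 5 µL of each over a paper grid. Dry the plates beforehand so spots don't merge. Incubate at 30°C for three to five days, as your pilot indicates, then refrigerate.

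In session two, students photograph plates and record the last dilution that grows. Everything should grow on high potassium, but only wild type and Kir2.1 should grow well on low. Keep your pilot plates as a backup.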